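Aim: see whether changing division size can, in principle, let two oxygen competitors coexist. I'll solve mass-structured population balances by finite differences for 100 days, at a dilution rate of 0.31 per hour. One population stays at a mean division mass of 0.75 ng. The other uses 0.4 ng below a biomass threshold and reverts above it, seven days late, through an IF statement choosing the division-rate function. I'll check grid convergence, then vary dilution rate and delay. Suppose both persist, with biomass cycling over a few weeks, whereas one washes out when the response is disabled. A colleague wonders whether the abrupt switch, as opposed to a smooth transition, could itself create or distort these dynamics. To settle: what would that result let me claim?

I could claim that, in this model, a delayed, density-dependent change in division size is sufficient for two oxygen competitors to coexist in cycles, over the parameter range tested.

The disabled-response run ties persistence to the size change. Smaller cells have more surface per unit mass, so the responsive population gains when scarce and gives up that advantage when abundant. The seven-day lag makes it overshoot in both directions, which naturally gives a period of weeks.

Could the IF statement be responsible? It would matter most if the solution hovered at the threshold and chattered between states. Here the lag is about 50 residence times, so biomass moves well past the threshold before the response arrives. A reasonably steep smooth function would sit at the same two extremes for most of each cycle. It would round the corners and shift amplitude and period somewhat, while preserving the advantage when rare. An in-principle claim also needs only one workable rule, so I'll state the switch as an assumption and proceed with the planned checks.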